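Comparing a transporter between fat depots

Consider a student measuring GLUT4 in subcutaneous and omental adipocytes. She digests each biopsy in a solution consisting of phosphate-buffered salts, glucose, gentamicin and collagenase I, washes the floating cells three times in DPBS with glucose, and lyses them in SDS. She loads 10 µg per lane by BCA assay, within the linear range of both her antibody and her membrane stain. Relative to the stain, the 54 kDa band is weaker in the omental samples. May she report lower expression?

BCA assays and membrane stains count protein regardless of its origin. This matters when adipocytes are digested with bovine serum albumin, which can survive repeated washing, inflate the measured load and produce a false band near GLUT4. Cells destined for immediate lysis should therefore be isolated without it.

Here, neither the digestion solution nor the washes contained albumin, so there was none to carry over. The student should divide each background-corrected GLUT4 signal by its lane's total protein and compare depots as usual. If the difference holds across donors, she may report it.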